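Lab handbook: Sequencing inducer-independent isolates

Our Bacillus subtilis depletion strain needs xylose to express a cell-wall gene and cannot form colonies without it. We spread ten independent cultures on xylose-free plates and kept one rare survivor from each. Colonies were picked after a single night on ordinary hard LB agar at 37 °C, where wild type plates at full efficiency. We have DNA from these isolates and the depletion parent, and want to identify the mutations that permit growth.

Recurrence can mislead when an assay also rewards improvement in normal cells. Several days at an expanding soft-agar edge, for example, can enrich faster spreaders in any background, so that work needs wild-type isolates taken through the same selection. Here, survivors came from one overnight plating on which essentially every wild-type cell forms a colony. Wild type has no barrier to overcome, and there is no prolonged race among the survivors. Use the usual comparison with the parent.

1. Confirm that each isolate came from a separate culture and was purified before DNA extraction. Siblings share mutations by descent and would inflate the count.

2. Sequence the ten isolates and the depletion parent. The parent reveals differences from the reference that were already present. There is no need to spend genomes on wild-type colonies from matching plates.

3. Call substitutions, small insertions and deletions, large deletions and amplifications, then subtract the parental variants. Include the inducible construct in the reference, because changes there can restore expression.

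4. Rank genes and their regulatory regions by the number of independent isolates affected. Under this selection, repeated hits are good evidence that a locus relieves the growth defect.

5. Separate changes in the construct's promoter or its repressor from those elsewhere. The former probably switch the depleted gene back on, whereas the latter may bypass the need for it.

6. Group the remaining changes by operon and pathway. Several genes that are each hit once may point to one mechanism.

7. Rebuild the leading alleles in the original depletion strain while supplying xylose, then measure plating efficiency without it. A sufficient suppressor should let a large share of cells form colonies, whereas new spontaneous mutants give only rare survivors. Record each allele as a candidate until it passes this test.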